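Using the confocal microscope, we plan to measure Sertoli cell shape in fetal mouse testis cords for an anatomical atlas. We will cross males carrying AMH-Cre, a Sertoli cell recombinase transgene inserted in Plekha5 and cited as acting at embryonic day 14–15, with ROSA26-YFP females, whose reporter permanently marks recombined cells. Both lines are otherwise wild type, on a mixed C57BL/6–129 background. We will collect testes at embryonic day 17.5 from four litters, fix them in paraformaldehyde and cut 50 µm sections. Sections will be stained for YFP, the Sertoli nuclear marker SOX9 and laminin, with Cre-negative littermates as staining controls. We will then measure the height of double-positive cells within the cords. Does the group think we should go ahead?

The first question is whether the label will be ready by collection. Recombination at embryonic day 14–15 leaves two and a half to three and a half days before day 17.5, while YFP needs roughly a day to accumulate. Antibody staining amplifies the modest ROSA26 signal. Because excision is permanent and inherited through division, later Sertoli proliferation will not dilute the mark, and any cells that escape recombination will merely go unmeasured.

The insertion in Plekha5 could matter if it altered cord anatomy. However, the transgene comes only from the father, so each labelled embryo retains an intact maternal copy of the gene. This line is routinely used as a carrier with normal testis development, and no floxed gene other than the reporter is present. The mixed background may add some variation in size, which sampling four litters will help to represent.

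Mistaken cell identity is also unlikely. Stray recombination in germ or interstitial cells would not satisfy the scoring rule, since a cell must have a SOX9-positive nucleus and lie inside the laminin boundary. Cre-negative littermates will reveal autofluorescence and nonspecific YFP staining. About half the embryos will be male and at least half of those should carry Cre, so four litters of about eight should supply around eight labelled males if the reporter females are homozygous.

Finally, sectioning could truncate cells, and labelled neighbours could blur their outlines. Fetal Sertoli cells extend a few tens of micrometres inward from the basement membrane, so a 50 µm section will contain many whole cells, and the confocal stack will show which ones reach a cut face. Height depends mainly on the basal and apical limits, which laminin and the contrast with unlabelled germ cells help to define, so it is less demanding than tracing every lateral border.

None of these concerns is likely to distort the measurement, and confidence in the design is high. The group should go ahead as planned.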